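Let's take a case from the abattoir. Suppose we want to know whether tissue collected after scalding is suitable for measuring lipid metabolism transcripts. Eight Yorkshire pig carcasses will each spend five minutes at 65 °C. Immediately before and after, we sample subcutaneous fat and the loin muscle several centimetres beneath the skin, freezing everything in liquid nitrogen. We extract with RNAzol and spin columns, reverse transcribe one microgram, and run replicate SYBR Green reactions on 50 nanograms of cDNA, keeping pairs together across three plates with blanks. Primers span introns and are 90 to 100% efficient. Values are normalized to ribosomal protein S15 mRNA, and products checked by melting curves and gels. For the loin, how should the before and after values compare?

Let's start with what separates the two loin samples: a hot bath at the skin, a little over five minutes of extra time after death, and a slightly different sampling position. Tissue has a thermal diffusivity of roughly 0.1 mm² per second, so in 300 seconds heat penetrates on a scale of 5 to 6 mm. Several centimetres down, we expect warming of well under a degree. The loin essentially experiences a few more minutes without circulation at body temperature.

Now we ask whether dividing by S15 really cancels what we want it to. It corrects shared differences in RNA input and reverse transcription, but any change in S15 itself would appear, inverted, in every target. To create a false twofold rise, half the S15 message would have to disappear in those minutes while the targets survived. Ribosomal protein messages generally last hours, and there is no local heating to accelerate their loss. Even a target with a one-hour half-life and no new transcription would fall only about 6 to 11% in five to ten minutes, or less than a fifth of a cycle. Since RNA input is fixed, we can also see whether the raw S15 Cq values stay level.

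Sampling position doesn't automatically cancel, because a core with more marbling contains more adipocyte transcripts. With neighbouring cores at the same depth, trimmed of backfat, that should add scatter without a consistent direction. We should take the second through intact skin, clear of the first wound where hot water could enter. Plate effects and primer efficiencies are shared within each pair.

We should therefore find essentially the same normalized loin values before and after, with ratios near one and paired ΔΔCq values near zero. Deep loin collected immediately after this scald should be suitable for measuring these transcripts.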